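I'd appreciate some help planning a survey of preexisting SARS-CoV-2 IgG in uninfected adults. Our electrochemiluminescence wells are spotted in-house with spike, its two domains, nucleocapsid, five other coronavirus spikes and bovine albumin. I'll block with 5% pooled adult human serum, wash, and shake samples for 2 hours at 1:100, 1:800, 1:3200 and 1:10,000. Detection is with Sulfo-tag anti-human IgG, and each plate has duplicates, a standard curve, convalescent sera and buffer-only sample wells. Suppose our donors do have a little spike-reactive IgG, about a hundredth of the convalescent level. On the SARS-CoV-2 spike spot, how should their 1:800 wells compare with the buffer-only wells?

Let's follow what reaches the spike spot. Before any sample arrives, we add 5% pooled adult serum, which is human serum at 1:20. Some of its IgG adsorbs to the surface, and any spike-reactive IgG binds the antigen and largely survives washing. Our anti-human IgG detects all of this, including in the buffer-only wells.

How big is that contribution? The blocker is forty times as concentrated as a 1:800 sample. If the pool resembles our donors, it supplies forty times as much spike-reactive antibody, so the sample adds only a few percent, as a rough estimate. If the pool includes vaccinated or infected people, it could supply thousands of times more and approach saturation. Even a prepandemic pool would contain the very reactivity we want to measure.

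We might also worry that donor IgG sticks nonspecifically and mimics a weak positive. At 1:800, that should be small beside what the blocker has already deposited. Subtracting the albumin spot won't rescue us, because it misses the blocker's antigen-specific binding.

So we should expect the donors' 1:800 wells to look about the same as the buffer-only wells, with both elevated, even though the donors really have spike-reactive IgG. Their dilution curves will be nearly flat, and convalescent sera may still rise above background, making the assay seem sound. We should block with bovine albumin or casein and keep human serum out of the diluent. Comparing buffer-only wells under both blockers will confirm the problem, and soluble spike competition can then test the donors' specificity.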